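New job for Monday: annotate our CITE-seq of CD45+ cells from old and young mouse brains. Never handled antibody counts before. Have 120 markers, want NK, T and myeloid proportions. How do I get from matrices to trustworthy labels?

I'd use Seurat, cluster on RNA and protein together, and label by hand. First get the antibody list, sample metadata and both raw and filtered matrices.

Filter each sample on RNA quality, keeping thresholds lenient for neutrophils (around 200 genes). Remove doublets with scDblFinder, plus cells with extreme antibody or isotype counts, which suggest aggregates.

Antibody counts carry substantial background, so normalize with dsb, using empty droplets and any isotypes. Without raw matrices, use CLR (margin 2). Plot each marker and exclude those with no convincing positive population. Run weighted nearest neighbors with about 30 RNA and 20 protein components. Use Harmony only if batches separate, and check they aren't confounded with age. In Python, totalVI is a good alternative.

Label broad lineages first. T cells have CD3 protein, Cd3d and Trac. NK cells have NK1.1 (in B6), Ncr1 and Eomes without CD3, while CD49a and Cxcr6 suggest ILC1s. Split myeloid cells into microglia (P2ry12, Sall1), border macrophages (Mrc1), monocytes (Ccr2), dendritic cells (Flt3) and neutrophils (S100a8). Reactive microglia may express NK1.1 (Klrb1c) too. That's uncertain in aging, so check NK1.1+ clusters for myeloid genes before calling them NK. Subcluster the lymphocytes, since aged CD8 T cells can resemble NK cells, and confirm labels with flow-style protein plots. Digestion can strip CD4 and CD8.

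Compare proportions with propeller, using mice as replicates. Report them both with and without microglia, because T cell accumulation with age shrinks everything else's share.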